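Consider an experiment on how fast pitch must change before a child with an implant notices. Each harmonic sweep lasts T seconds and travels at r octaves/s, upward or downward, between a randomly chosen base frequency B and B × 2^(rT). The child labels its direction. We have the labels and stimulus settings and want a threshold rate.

Reading threshold straight from accuracy would confuse direction with height. A sweep's mean log frequency is h = log₂B + rT/2. Since listeners associate high with "up", write illustratively P(up) = Φ(±s(r) + k(h − h₀)), where Φ is the cumulative normal, s is direction sensitivity, k weights height, and h₀ is neutral height.

Randomizing B leaves k intact. Increasing r raises h, so steep falls can become "up".

Equal heights cancel in a comparison. Therefore, play a reference, then its copy and reversal in random order, all sharing B and r, and ask which differed.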